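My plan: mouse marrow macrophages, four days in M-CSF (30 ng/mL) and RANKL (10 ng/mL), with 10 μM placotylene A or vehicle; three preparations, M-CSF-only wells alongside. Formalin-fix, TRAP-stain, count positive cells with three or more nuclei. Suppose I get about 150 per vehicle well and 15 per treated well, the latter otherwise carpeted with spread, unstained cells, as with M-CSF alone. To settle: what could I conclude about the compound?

The telling detail is the carpet of spread cells in the treated wells. A compound at 10 μM could lower osteoclast counts simply by killing precursors or leaving them too sparse to fuse. To explain a 90% drop that way, though, the wells would need to be thinly populated or full of rounded cells and debris. These resemble the M-CSF-only wells, so plenty of precursors survived, with neighbours close enough to fuse. Toxicity does not account for the result.

The remaining cells are also TRAP-negative. A block confined to fusion would leave many TRAP-positive mononuclear cells, whereas these have kept their macrophage appearance, pointing to an earlier step.

If this holds across the three preparations, I can conclude that 10 μM placotylene A inhibits RANKL-induced osteoclast differentiation by about 90%, without gross toxicity to the precursors. The molecular target and any effect on resorption by mature osteoclasts remain open. Next, a dose series would give potency, and c-Fos and NFATc1 measurements would help locate the block.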